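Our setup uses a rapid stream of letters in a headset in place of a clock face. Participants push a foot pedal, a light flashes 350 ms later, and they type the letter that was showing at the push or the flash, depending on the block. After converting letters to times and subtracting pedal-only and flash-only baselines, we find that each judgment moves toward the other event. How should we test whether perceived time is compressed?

Your letters act as a clock, so people can still answer for the wrong event, even in separate blocks. Doing so on a fraction p of trials shifts each mean roughly 350p ms, mimicking compression.

Keep every trial, timed from the pedal. For each participant, build pedal and flash distributions from baseline, offsetting the flash by 350 ms. Estimate p in a mixture weighting the requested event by 1 − p and the other by p. Claim compression only where causal-inference models beat both this mixture and unchanged baselines by about 2.5 AIC units or more.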